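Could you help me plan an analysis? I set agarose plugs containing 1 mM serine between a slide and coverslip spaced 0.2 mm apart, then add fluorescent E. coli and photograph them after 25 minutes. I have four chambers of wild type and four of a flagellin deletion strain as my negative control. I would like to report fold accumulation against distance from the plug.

First, get a baseline that swims: image wild type around buffer-only plugs, and a motile tsr mutant around serine plugs, also at 25 minutes. Your flagellin mutant may leave an empty band beside the gel, probably because loading leaves stagnant liquid there that only swimmers cross quickly. Dividing by those counts would exaggerate accumulation without limit. Count cells in 10 µm bands from the gel boundary, scale each profile to its distant plateau, and divide the test profile by each swimming control. The gap is documented in only one design, so check yours with non-swimmers around plain agarose.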